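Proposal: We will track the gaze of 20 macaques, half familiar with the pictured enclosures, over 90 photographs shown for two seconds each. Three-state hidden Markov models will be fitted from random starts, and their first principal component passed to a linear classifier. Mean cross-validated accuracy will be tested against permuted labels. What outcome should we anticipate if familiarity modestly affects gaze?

Review: All your uncertainty is calculated within a single realization of the procedure. Whatever is peculiar to that realization is common to every internal comparison, so conclusions look firmer than they are. Vaccine work offers a parallel in logic: antibody potency can differ between rabbit cohorts given the same vaccine, for unknown reasons, and scatter within one cohort gives no warning.

Your set of fitted models is one such cohort, and permuting labels never draws another. With short human scanpaths, changing the fitting seed moves mean accuracy by a few points and can decide significance, despite averaging over images. I suspect the same in macaques, so you might either claim or dismiss a familiarity effect by luck.

To find out, prespecify ten or more seeds and repeat the entire analysis under each. Fit scaling and components on training data only, and shuffle labels by animal about 2,000 times, confirming that shuffled accuracy is close to 50%. Please tabulate accuracy, empirical chance and p for every seed, and call the finding fragile if they disagree on significance.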